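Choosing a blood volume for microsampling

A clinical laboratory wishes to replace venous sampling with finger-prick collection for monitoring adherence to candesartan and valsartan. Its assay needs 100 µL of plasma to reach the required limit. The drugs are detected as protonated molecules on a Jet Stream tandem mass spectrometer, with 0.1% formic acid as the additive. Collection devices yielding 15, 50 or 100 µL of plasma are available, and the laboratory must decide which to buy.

Sartan response per unit mass depends strongly on the mobile phase, so the minimum sample volume does too. In a Jet Stream source, exchanging formic acid for 1 mM ammonium fluoride can multiply the [M+H]+ signal of most sartans by about ten. Scaling from the existing assay could therefore rule out the smallest device needlessly, as would budgeting for only a threefold gain. The allowance is specific to the class, and acidic herbicides in negative mode, for example, change by mere tens of percent.

Because the estimate is not broadly established, measure it before purchasing. Inject 2 µL replicates at 5–10 ng/mL with each additive, staying within the linear range, flushing between eluents and allowing for shifted retention. The gain is the mean fluoride area over the mean formic acid area.

Then use spiked plasma extracts to locate the concentration giving a signal-to-noise ratio of 10 on the weaker transition. With final extract and injection volumes unchanged, the required plasma volume is approximately 100 µL × new limit / old limit. Choose the device that satisfies the more demanding drug, and validate at that volume with labeled standards.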